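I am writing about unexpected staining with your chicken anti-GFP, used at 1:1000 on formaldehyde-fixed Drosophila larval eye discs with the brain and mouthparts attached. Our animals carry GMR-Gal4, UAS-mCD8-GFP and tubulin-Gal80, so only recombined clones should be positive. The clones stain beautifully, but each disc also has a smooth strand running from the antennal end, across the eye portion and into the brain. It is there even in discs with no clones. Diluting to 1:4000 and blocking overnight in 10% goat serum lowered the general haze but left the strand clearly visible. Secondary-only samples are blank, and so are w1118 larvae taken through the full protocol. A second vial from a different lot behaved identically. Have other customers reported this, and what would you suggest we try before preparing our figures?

The strand is almost certainly Bolwig's nerve, and the antibody appears to be detecting real GFP. This nerve carries the larval photoreceptor axons from beside the mouth hooks, across the antennal and eye discs, and through the optic stalk into the brain. I can't speak to other customers' reports, but it is a well-known feature of this preparation.

GMR-Gal4 is active in larval photoreceptors, and the likeliest explanation is that tubulin-Gal80 does not fully suppress it there. Membrane GFP is stable, so even modest or early expression can remain detectable. Your blank secondary-only and w1118 samples argue strongly against nonspecific binding, and the second lot makes a faulty vial very unlikely.

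You can confirm this with the following checks, quickest first:

- Follow the strand forward on an existing slide. If intact, it should lead to a small cluster of cell bodies beside the mouth skeleton.
- Image an unstained preparation for native GFP. A visible strand confirms expression, although weak expression may need the antibody to show up.
- Co-stain with mouse anti-Chaoptin (24B10) or anti-Futsch (22C10), starting around 1:50 for supernatant. Both label the nerve. Use cross-adsorbed secondaries.

For your figures, return to 1:1000 and your usual block, or keep 1:4000 if the finest axons remain clear. Further dilution or blocking will not selectively remove the strand. Label it as Bolwig's nerve, explain in the legend that it is labeled independently of the disc clones, and include a clone-free disc imaged at the same settings. Where it overlaps a clone, show a projection of just the relevant optical sections and state the range.

If you quantify axon targeting, exclude the nerve and its terminal. It normally ends deeper than the lamina and is easily mistaken for an overshooting axon.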